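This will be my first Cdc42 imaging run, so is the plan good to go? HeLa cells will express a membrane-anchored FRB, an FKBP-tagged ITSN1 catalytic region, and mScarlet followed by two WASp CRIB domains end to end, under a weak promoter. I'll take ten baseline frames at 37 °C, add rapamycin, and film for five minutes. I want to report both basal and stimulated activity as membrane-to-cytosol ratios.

Best answer: People will ask about rapamycin's effects on cell growth, but five minutes is too brief for those to matter. What gives me pause is using a repeated recognition domain while attributing all of its localization to one target. Tethered copies help each other stay bound to whatever they touch. A secondary interaction that is invisible with one copy can thus decide where the pair ends up.

Your ratio cannot distinguish sensor held by Cdc42 from sensor held by something else in the membrane, such as the phosphoinositides that WASp interacts with. You could report high basal activity that isn't there, and you would probably understate the induction too.

So change the sensor first. End-to-end WASp CRIB domains are at the HeLa plasma membrane before anything is added, and your weak promoter won't stop that. This rests on images of one construct, and lipid binding is only the probable explanation.

Prepare three replacements: one CRIB on mScarlet, mScarlet flanked by two CRIBs, and one CRIB on dimericTomato. The flanked and dimeric forms partly prevent early membrane binding. View each before rapamycin next to free fluorescent protein, and set aside any with a strong rim. Stimulate the others and calculate 100 × (1 − after/before) from background-corrected cytosolic intensities. Expect roughly 15%, 20% and 30% in the order listed, and use the dimer for your run if it passes the resting check.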